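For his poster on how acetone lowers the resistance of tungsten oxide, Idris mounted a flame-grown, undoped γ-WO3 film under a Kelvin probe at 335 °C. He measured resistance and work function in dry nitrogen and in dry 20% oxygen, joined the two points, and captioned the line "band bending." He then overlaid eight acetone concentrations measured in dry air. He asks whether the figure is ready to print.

It is not ready, because two points cannot reveal a reversal. On this material, resistance can vary non-monotonically with work function as oxygen increases, perhaps because oxygen adsorbs molecularly. Idris should delete the line unless intermediate steps show both signals rising reversibly, with ln R linear in φ. His acetone points share one oxygen level and may form a good line of their own. He should fit them to ln(R/R_air) = Δφ/(mkT) and build the poster around that slope. An m near one is compatible with depletion control, although dipole contributions remain possible.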